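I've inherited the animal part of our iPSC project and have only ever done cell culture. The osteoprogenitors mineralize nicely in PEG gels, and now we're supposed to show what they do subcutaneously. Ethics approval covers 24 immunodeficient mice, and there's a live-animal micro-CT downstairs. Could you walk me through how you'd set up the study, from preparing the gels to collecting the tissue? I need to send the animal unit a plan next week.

I'd run an eight-week study with two implants per mouse. Use four mice as a pilot, then give the other twenty a cell-laden gel on one flank and a cell-free gel opposite, randomizing sides. Collect six at three weeks and fourteen at eight. The early group matters because, without BMP-2, mineral formed in culture can resorb by about week 5. That timing is uncertain for PEG and iPSC-derived cells, so scan the pilot weekly through week 5.

- Cast 50 µL gels with about one million cells each. Use protease-degradable PEG with RGD, since tissue cannot invade inert gels. Preculture all gels for one to two weeks, check viability, mycoplasma and residual pluripotency, and keep some as baselines.
- Use mice of one sex, aged 8 to 10 weeks. Have the unit train you in making separate dorsal pockets under isoflurane, with warming and analgesia agreed with the vet. Mark sites with nonabsorbable sutures.
- Check daily for a week, then weigh and palpate twice weekly. Specify humane endpoints for weight loss, ulceration and teratomas.
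- Scan just after surgery and at one, two, three and eight weeks, with fixed settings and a density phantom.
- Excise gels with surrounding tissue, fix for 24 hours in buffered formalin and rescan. Decalcify half of each in EDTA for H&E, osteocalcin and human-specific Ku80, keeping half for von Kossa.

Mineral alone doesn't prove bone, as gels can calcify passively. If the pilot's mineral fades, collect most mice by week 3, or add BMP-2 at implantation if it must last. If the pilot shows no bone histologically, consider adding hydroxyapatite or about 2 µg BMP-2 to both groups, and list these options in the plan now.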